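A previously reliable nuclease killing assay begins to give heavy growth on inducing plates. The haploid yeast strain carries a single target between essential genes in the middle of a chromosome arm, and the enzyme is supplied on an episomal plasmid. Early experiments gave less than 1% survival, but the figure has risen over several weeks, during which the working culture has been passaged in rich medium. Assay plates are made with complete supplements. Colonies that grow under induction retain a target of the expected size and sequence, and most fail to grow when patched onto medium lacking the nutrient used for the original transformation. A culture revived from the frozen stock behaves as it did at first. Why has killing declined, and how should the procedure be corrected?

The culture has most likely lost the nuclease plasmid. Episomal plasmids segregate imperfectly, and passage in rich medium lets plasmid-free cells accumulate, especially if leaky nuclease expression slows the carriers. Those cells then grow on fully supplemented assay plates without ever being cut. This explains the intact targets, the missing marker and the normal behavior of the frozen stock.

Discard the working culture and streak the frozen stock onto medium lacking the marker nutrient, under repressing or noninducing conditions. Start each experiment from a fresh colony, ideally using three as independent replicates, and maintain selection throughout the preculture. Return to the freezer every week or two instead of passaging. Omit the same nutrient from both inducing and noninducing assay plates, and calculate survival as the ratio of their dilution-corrected counts, so that only plasmid-bearing cells contribute.

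To confirm the diagnosis, plate equal amounts of the old and revived cultures on selective and complete media, each with and without induction. The old culture should give far fewer colonies on selective than on complete medium without induction, and its survival under selection should return to around 1% or less. Include an empty-vector control to check that the inducing conditions themselves are harmless.

If survival remains high under selection, examine the minority of survivors that kept the marker. With an intact target, they may carry a mutated or rearranged nuclease cassette, or have retained only the marker through integration or gene conversion. Recover and sequence the plasmid, or retransform the original strain with a verified preparation. Where prolonged growth without selection is necessary, integrating a tightly regulated cassette is the better option.

Treat the affected runs as unreliable and repeat them, because their apparent survival mostly measures plasmid loss.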